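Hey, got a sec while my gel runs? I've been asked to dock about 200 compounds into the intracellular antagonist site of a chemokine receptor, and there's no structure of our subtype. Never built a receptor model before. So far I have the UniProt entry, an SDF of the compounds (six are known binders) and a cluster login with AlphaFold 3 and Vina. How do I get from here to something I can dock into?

I'd predict the receptor with a known binder already in place, since an empty model often leaves that pocket too tight. Trim the floppy termini from the UniProt sequence but keep helix 8, which forms part of the site. Do this before predicting, because AlphaFold 3 can tuck the C-terminal tail into the G protein cavity, which overlaps your site. That may push the helices open, and deleting the tail afterward won't move them back. Give AlphaFold 3 the trimmed sequence and one binder's SMILES, with five seeds and no G protein, and repeat for all six.

Overlay the results on a relative with an intracellular antagonist bound, such as CCR2 (5T1A), CCR9 (5LWE) or CXCR2 (6LFL). Keep a few with TM6 closed, helix 8 folded, pocket pLDDT above about 80 and the ligand in the matching site. If the ligands land in the extracellular pocket or TM6 opens, build a SWISS-MODEL homology model from the closest of those structures instead.

Center a roughly 22 Å box on the bound ligand (or the template's), then remove the ligand. Generate 3D compounds protonated for pH 7.4, and convert them and the receptor to PDBQT with Meeko. Check the charges, as many antagonists at this site are anions.

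Dock your six binders and about 300 property-matched decoys first, at exhaustiveness 16 to 32. Run the 200 against the model that ranks the binders best, discounting the one it was built around. Look for contacts with the backbone NH groups at the TM7 to helix 8 turn, since Vina scores alone rank compounds only roughly.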